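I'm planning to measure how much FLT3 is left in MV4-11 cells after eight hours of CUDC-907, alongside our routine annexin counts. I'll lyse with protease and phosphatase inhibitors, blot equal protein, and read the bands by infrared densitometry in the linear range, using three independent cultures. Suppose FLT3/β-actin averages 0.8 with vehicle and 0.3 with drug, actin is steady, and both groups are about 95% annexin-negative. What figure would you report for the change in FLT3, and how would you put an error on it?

Let's follow a cell through those eight hours. With HDACs and PI3K inhibited, it can make less FLT3 and degrade more, and it may eventually enter apoptosis. Could we just be measuring protein loss from dying cells? We would need well over half the cells to have lost their FLT3 that way, yet 95% are annexin-negative in both groups and actin is steady. Some may be committed to dying later, but we are harvesting an essentially intact population.

During washing and lysis, phosphorylation can change within minutes. Total receptor turns over much more slowly, and the inhibitors protect it in the lysate, so ordinary cold handling won't produce this gap.

We therefore take 0.3/0.8 = 0.375 and report about 38% remaining, a fall of roughly 62%, counting mature and immature FLT3 bands together. For the error, we calculate the log of drug over vehicle for each paired culture, take the mean ± 4.30 × SD/√3, and back-transform. That gives a geometric mean, which should be near 0.38, with a 95% confidence interval on two degrees of freedom. We need the three individual pairs to put numbers on that interval.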